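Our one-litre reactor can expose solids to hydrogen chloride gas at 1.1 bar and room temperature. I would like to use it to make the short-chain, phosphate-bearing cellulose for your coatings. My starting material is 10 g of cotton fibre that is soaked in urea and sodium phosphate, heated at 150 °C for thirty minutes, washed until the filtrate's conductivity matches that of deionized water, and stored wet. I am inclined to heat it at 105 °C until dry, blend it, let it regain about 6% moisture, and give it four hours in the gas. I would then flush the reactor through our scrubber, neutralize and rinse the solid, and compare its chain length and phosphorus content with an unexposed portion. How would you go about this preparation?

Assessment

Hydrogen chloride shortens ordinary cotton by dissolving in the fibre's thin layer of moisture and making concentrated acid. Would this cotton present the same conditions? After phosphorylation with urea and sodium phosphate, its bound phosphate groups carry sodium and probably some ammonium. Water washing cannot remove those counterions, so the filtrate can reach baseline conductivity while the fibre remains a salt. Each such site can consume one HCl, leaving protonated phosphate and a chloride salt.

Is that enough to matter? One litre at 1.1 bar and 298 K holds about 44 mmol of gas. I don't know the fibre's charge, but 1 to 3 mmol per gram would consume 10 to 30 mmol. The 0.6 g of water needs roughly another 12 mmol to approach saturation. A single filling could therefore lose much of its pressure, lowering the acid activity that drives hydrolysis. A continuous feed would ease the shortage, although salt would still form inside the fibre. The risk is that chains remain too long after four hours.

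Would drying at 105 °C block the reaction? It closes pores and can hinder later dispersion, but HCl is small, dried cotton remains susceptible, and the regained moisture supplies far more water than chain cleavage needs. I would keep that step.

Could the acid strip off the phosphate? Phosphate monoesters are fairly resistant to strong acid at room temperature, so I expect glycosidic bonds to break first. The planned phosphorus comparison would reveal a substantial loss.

Could leftover reagents react in the gas? A brief cure may leave urea and its decomposition products among the fibres, which would make their behaviour harder to predict. This cotton, though, has been washed to baseline conductivity. That directly shows the free salts are gone, and highly soluble urea should have left with them. What remains is essentially cellulose with bound phosphate, so heating only until dry is enough.

Is there any reason to remove the counterions first? Doing so would save a few tens of millimoles of gas at most, but would mean heating cellulose with its own acid groups, inviting cleavage and browning. Replacing the absorbed gas is simpler, and the chloride salts will dissolve in the final rinse.

I would prepare it as you propose, taking care only to hold the pressure at 1.1 bar throughout the four hours. I expect, with reasonable confidence, substantially shorter chains that still bear phosphate, and your comparison with the unexposed portion will measure both.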